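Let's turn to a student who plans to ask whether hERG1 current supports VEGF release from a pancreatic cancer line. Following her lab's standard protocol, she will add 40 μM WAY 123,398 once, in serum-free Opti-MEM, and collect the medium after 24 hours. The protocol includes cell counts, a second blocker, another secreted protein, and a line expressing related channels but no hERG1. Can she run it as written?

You may remember that this drug causes trouble when people carry the 1 μM saline dose into culture. A quarter of an hour in warm Opti-MEM removes much of that dose's blocking effect, so unchanged secretion can be a false negative.

But look at her concentration. At 40 μM, the drug still blocks hERG1 strongly after a full day in this medium with cells. Her controls already address the selectivity that a high dose can cost. She has no reason to add more or replenish it, and should run the protocol as written.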